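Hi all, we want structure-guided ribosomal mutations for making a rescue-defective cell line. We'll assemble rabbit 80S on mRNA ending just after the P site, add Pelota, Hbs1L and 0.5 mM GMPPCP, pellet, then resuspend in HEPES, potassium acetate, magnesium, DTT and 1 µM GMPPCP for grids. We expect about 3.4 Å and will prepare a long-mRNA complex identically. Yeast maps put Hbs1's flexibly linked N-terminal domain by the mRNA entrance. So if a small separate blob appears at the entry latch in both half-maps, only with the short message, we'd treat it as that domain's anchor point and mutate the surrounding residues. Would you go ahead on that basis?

Truncating the message lets Pelota engage, but it also empties the entry channel, exposing rRNA bases and basic side chains that normally contact nucleotides. I have to ask what else in the tube could settle there.

Potassium acetate and DTT seem poor candidates for a distinct blob larger than an ion, and HEPES is only an outside possibility. GMPPCP bothers me more. It is there to trap Hbs1L, but it is also a free nucleotide at 0.5 mM, with a base that can stack and phosphates that can bind through magnesium or arginines. A vacant RNA-binding surface is a plausible home for it. Pelleting and resuspending at 1 µM would reduce weak binding, but the pellet carries some liquid over, and I don't know the off-rate from an enclosed pocket.

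Would the proposed criteria catch that? Agreement between half-maps argues against noise, but a bound nucleotide would appear in both. The long message fills the channel, so it would displace a nucleotide as well as disfavor factor binding. Both explanations therefore predict density only with the short message. The yeast position makes the domain plausible, yet its flexible linker probably leaves no connection to trace. At 3.4 Å overall, and possibly worse locally, a few ordered residues could be hard to distinguish from a nucleotide.

The mutations would not reliably expose a mistake either. Latch residues help handle mRNA during ordinary translation, so changing them could disturb rescue indirectly and seem to confirm an anchor that was never there.

I would go ahead with the structures, but hold the mutagenesis for one control if the blob appears: the same short-message complex with Hbs1L lacking its N-terminal domain, keeping nucleotide and handling identical and comparing particles with Pelota and the GTPase body bound. If the blob persists, it is not that domain, and I would drop those mutations. If it disappears at comparable local resolution, the assignment has real support, and I would make the cell line.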